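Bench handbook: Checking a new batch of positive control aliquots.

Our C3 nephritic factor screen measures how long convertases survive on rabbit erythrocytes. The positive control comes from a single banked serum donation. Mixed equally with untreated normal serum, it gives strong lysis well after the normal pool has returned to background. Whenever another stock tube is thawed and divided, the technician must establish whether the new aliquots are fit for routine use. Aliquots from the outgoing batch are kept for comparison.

Use the ordinary whole-serum assay. It misses antibodies that stabilize only without properdin, so unexplained negative patients may need retesting under properdin blockade. This donation is strongly active in untreated serum, which contains properdin, so that concern does not apply.

1. Mix new and outgoing aliquots separately with equal volumes of normal serum, because patient serum may be short of C3.
2. Run both beside the normal pool, so that all three share the same cells and reagents.
3. Assemble convertases on rabbit erythrocytes under C5 blockade, then develop lysis in a second step. This separates convertase survival from lysis itself.
4. Score when pool lysis has reached background, around 30 and 40 minutes, because activity remaining then indicates stabilization.
5. Divide each aliquot's mean lysis at those times by the pool's mean to allow for variation between runs.
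6. Accept the batch if its ratio exceeds the healthy donor mean plus three standard deviations and matches the outgoing batch within our normal repeatability. This shows that handling has preserved its activity.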